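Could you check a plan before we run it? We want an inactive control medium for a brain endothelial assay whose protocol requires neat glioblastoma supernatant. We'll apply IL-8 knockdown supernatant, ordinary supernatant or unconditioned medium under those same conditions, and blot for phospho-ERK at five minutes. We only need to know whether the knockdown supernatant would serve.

You're comparing a depleted stimulus with a complete one at top strength, where a response may stay maximal despite a large loss of input. With glioblastoma medium, even an efficient IL-8 knockdown can look ineffective, probably because residual ligand and redundant factors are enough to saturate ERK.

That misleads only if you use the result to judge how much IL-8 contributes. Your question is whether this supernatant is inactive at the strength your protocol requires. If it still activates ERK, it is unsuitable, whatever the reason.

Run it neat, as planned, with several independent batches. Compare the knockdown supernatant with unconditioned medium, using ordinary supernatant to show that the cells respond, and accept it only if phospho-ERK stays at baseline.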